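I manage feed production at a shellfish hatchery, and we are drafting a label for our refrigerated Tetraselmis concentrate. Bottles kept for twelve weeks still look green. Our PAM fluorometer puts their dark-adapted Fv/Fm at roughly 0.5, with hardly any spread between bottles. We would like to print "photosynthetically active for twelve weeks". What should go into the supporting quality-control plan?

A label printed today could promise activity that ended weeks ago. Stored algae can stay green and hold Fv/Fm around 0.5 after electron transport becomes undetectable, because the ratio reflects only photosystem II's potential efficiency. So far, you can claim only that variable fluorescence persists.

Base the date on rapid light curves, taken at bottling and then weekly. The timing in Tetraselmis cannot be predicted from other algae.

Dilute samples consistently in filtered seawater and dark-adapt them for ten minutes. Step through nine light levels of 20 seconds each, spanning saturation for fresh feed. At each level E, use the fluorescence F and flash-induced peak Fm′ to get relative transport, rETR = 0.5 × E × (Fm′ − F)/Fm′. When cells respond, fit rETR = E/(aE² + bE + c) and track the maximum, 1/(b + 2√(ac)), against its bottling value.

Validate flat responses using a filtered blank and growing culture. End the claim no later than the last date with measurable transport, although older cells are not necessarily dead.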